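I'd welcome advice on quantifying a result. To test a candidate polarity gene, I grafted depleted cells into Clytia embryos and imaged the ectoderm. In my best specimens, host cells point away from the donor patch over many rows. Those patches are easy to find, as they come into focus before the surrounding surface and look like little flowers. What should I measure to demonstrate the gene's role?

Flowers that come into focus first suggest protruding rosettes. Such incompletely integrated grafts can impose an aboral pole on distant cells without any gene being depleted.

Measure shape first. Reconstruct actin surfaces from uncompressed knockdown and control embryos, hiding basal bodies. Count raised grafts, rosettes and those encircled by elongated cells separately, and interpret only the flush remainder.

Then look for aboral reversal with undisturbed oral and lateral neighbours, using grafts far enough from Wnt3 to avoid masking. That core polarity signature is provisional, so confirm your result in flat, injected mosaics.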